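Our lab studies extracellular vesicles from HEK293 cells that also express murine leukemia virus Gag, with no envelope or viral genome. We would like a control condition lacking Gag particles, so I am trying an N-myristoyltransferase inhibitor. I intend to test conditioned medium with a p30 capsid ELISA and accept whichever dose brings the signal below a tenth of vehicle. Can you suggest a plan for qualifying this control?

A capsid ELISA signal builds up from any Gag antigen that reaches the medium, whether or not it is in a particle. With HIV-1 Gag in macrophage-like cells, inhibiting myristoylation can raise that signal about threefold while eliminating detectable particles, apparently through soluble release. Your Gag also needs myristate to bud, so your cutoff could reject a dose that works. Whether p30 rises in your cells is uncertain, so test it directly.

Find a dose that cuts clickable myristate incorporation and leaves viability intact. Remove debris at 3,000 g for 10 minutes, then set aside a sample for total p30. Layer the remainder over 20% sucrose and centrifuge at around 120,000 g for an hour at 4°C. Blot matching proportions of the pellets, along with cell lysates, and express everything relative to vehicle.

Apply your acceptance cutoff to pelleted Gag. Steady cellular Gag with a depleted pellet supports an assembly block, even if total p30 is high. Assay the upper layer to look for soluble antigen. The drug also affects host proteins, so check your vesicles separately.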